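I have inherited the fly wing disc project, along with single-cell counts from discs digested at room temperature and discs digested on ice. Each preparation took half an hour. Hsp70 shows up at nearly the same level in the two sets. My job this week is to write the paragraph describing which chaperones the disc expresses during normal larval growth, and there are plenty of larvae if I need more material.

First I need to repeat both digestions with 10 mM 4-thiouridine, shielded from light, so that new RNA shows T-to-C changes after iodoacetamide treatment. Ice can leave a heat shock response running and provoke its own, so matching Hsp70 levels settle nothing. I'll include unlabeled digests for background and, if uptake allows, intact larvae labeled equally long before I homogenize their discs. Heavy labeling only in digests would implicate my handling, while heavy labeling in larvae too could mean fast turnover. Until then, my paragraph will call the origin unresolved.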